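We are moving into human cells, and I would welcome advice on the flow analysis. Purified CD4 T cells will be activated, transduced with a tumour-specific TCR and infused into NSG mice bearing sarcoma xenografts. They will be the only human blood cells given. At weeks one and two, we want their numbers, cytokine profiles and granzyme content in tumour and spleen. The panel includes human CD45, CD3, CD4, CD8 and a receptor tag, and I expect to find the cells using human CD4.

Use human CD45 to find them, since it does the job of a congenic marker here. Set its boundary on tumour-bearing mice given no T cells, identify engineered cells by the tag, and plot CD4 last.

The reason comes from mouse SMARTA cells in cyclophosphamide-treated hosts with melanoma lung metastases. Many are CD4-negative a week after transfer, and excluding them lowers counts, exaggerates cytokine co-production and, at about two weeks, understates granzyme expression. Whether human cells behave this way is an open question, so check your own samples.

Record the product's purity and CD4 profile, and do no CD4 enrichment at harvest. Measure the negative fraction in unstimulated tumour and spleen at both times. Test your digestion on spare product cells, because enzymes can strip CD4. Confirm that any negative cells are peptide-responsive T cells without CD8 or other lineage markers, and permeabilise some to look for internal CD4.

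Wherever that fraction is negligible, your CD4-based figures can stand. Everywhere else, present numbers and function for all engineered cells and both subsets.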